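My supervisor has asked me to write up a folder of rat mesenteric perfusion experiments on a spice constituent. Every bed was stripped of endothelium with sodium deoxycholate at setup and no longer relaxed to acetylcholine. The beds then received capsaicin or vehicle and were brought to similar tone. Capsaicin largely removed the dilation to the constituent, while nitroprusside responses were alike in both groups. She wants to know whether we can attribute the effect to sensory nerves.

Could capsaicin have removed an endothelial response here? In intact beds it can, because the calcitonin gene-related peptide it releases suppresses nitric oxide production, with prostanoids disguising the deficit. But these beds had no working endothelium before treatment, so that cannot account for the difference between groups. The nitroprusside responses also tell me that the muscle could still relax.

I'll compare percentage relaxation as usual, give the difference with its confidence interval, and write that the results support endothelium-independent dilation through sensory nerves.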